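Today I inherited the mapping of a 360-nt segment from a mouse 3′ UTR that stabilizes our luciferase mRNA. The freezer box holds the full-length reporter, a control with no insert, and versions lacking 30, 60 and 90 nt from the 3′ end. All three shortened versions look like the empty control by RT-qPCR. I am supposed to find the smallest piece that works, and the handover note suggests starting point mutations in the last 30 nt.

I need to cut deeper before mutating anything, far enough to remove whole structural domains. Those three failures could share one cause. If each leaves part of a dispensable hairpin, the leftover strand may pair with the core and disable it. Repeating the qPCR would just reproduce that.

So I'll predict the fold first. If a domain occupies, say, the last 125 nt, I'll remove 130, 137 and 145 nt, and then the next domain too. If the prediction is unconvincing, I'll step inward every 20–25 nt.

I'll score each as (construct − no insert)/(full length − no insert), with a cutoff based on control scatter. The shortest reproducibly active construct sets my provisional boundary, however many longer ones fail, and I'd like its neighbors to work too. I can stop once deeper cuts, including loss of the next whole domain, stay inactive.

I shouldn't promise recovery, since evidence on its frequency and cause is thin. If nothing comes back, the original boundary stands. One round of cloning could save me from mutating sequence the element doesn't need.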